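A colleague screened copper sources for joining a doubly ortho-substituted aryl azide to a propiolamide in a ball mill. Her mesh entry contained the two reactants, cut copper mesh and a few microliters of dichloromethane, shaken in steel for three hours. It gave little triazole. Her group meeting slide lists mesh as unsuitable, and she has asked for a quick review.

Most people would switch to a copper salt next, but this entry may understate mesh severalfold. Even metallic copper can benefit from sodium ascorbate, and crowded partners need time. She should repeat the run with and without 1.0 equivalent of ascorbate at 30 Hz, measuring conversion by internal-standard NMR at 3, 6 and 8 h and continuing while it rises. Any salt should be compared at those same times. The benefit is documented only narrowly, so the slide should read "undecided" until she has checked her own pair.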